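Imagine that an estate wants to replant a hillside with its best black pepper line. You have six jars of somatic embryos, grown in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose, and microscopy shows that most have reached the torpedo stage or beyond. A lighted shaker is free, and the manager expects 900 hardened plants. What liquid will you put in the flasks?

Nearly everyone's first answer is the same medium with the sucrose tripled. You would get plenty of plantlets, but their taproots would be weak, and you should expect hardening to kill about half. A spell on charcoal rooting medium will not close that gap.

Give them 30 g/L glucose as the only sugar instead. The taproots grow thick and branched, and almost every plantlet can survive going straight into a pot.

Keep the medium full strength and hormone-free, at pH 5.8. Shake 50 mg of embryos in 50 mL at 25°C under 16-hour days, with fresh medium on day 15. Around day 30, plant into half sand and half potting soil, and cover with moist clear bags for 15 days.

This advice rests on few varieties hardened indoors, so check at least three flasks of each sugar through hardening at the estate. Then divide 900 by the product of your conversion and survival fractions. A yield of 0.45 would demand 2,000 embryos, while 0.9 would demand only 1,000.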